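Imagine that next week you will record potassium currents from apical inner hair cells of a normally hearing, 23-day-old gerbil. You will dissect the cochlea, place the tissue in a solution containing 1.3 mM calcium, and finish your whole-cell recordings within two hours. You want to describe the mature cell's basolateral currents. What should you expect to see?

Some of you will be uneasy about that calcium. You remember that when cells like these are cultured in millimolar calcium, they survive but lose their fast BK current by about day 5. The calcium suppresses the resting transducer current, which helps to maintain BK, and a large slow current hides the loss.

Now look at the clock. That change takes days, and your tissue has been out of a hearing animal for two hours at most. This is an acute recording, the very reference against which we judge cultures. Standard 1.3 mM calcium is right for it.

So step to about −25 mV and look 0.7 or 1.0 ms into the pulse. You should see a clear fast BK current, with the slower outward current building afterwards. Then apply hyperpolarising steps from −64 mV. You should not see the immature inward rectifier, I_K1.

Make your normal checks on leak and series resistance, keep the solution as it is, and treat these recordings as mature currents.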